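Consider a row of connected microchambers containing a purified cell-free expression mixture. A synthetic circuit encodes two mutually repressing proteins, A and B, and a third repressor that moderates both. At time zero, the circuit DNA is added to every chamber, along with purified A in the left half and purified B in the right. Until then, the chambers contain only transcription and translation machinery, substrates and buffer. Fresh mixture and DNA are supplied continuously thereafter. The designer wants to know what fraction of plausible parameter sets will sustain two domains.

The starting state of a simulation should match what is present when the clock starts. Zeros cause trouble when they stand in for regulators that are already expressed, as ci and ptc are before the en stripes form in a fly embryo. The simulated regulators must then catch up, and the delay can send cells into the wrong stable state. In that case, one solves the early subnetwork's steady state for each parameter set and starts from it.

Here the DNA arrives at time zero, and the only circuit products present are the two added proteins. The third repressor really does have to accumulate from nothing. The ordinary seeded start is therefore correct, and the screen proceeds as follows.

1. Write equations for each transcript and protein, including synthesis, decay, dilution and exchange between chambers.
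2. Choose plausible parameter ranges and draw sets at random, sampling logarithmically where a range spans orders of magnitude.
3. Set the DNA to its loaded concentration. Set A on the left and B on the right to the concentrations actually added.
4. Set every other circuit variable to zero, including all transcripts and the third repressor.
5. Define success in advance, for example as A high and B low on the left, with the reverse on the right, throughout the final part of the run.
6. Integrate each set over the planned duration of the experiment, and extend some runs to check that the domains are not slowly fading.
7. Divide the number of successes by the number of sets, and report this fraction with the ranges, starting state and scoring rule.

Some sets may possess a stable two-domain state yet miss it because the third repressor arrives late. These are real predicted failures of the device as operated. Equilibrating that repressor beforehand would hide them and describe a different experiment.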